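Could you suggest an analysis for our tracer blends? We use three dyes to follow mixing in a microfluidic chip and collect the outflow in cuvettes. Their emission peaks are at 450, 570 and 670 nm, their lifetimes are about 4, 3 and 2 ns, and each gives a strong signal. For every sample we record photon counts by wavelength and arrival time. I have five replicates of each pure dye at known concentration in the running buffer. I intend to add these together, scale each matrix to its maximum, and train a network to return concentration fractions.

Your plan suits these dyes, including the single scale factor per matrix.

That scaling causes trouble when dyes have nearly the same spectrum and differ mainly in lifetime. A network can then learn tiny spectral differences in the summed references that real blends do not reproduce, and the remedy is to drop dim channels and bring each remaining decay to the same height. Your peaks, however, are at least 100 nm apart. Each dye has its own band, and a slight change in band shape will not make it resemble another. Equalizing the channels would discard your best information, so proceed as usual.

1. Subtract the background from every measurement and crop each decay from its peak. A 10 ns window with 100 ps bins is a reasonable start for your lifetimes. Keep all three emission bands.
2. Put the references on the same exposure and divide each by its concentration to obtain P_k. Preserve their relative brightness, since this makes the labels concentration fractions.
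3. Generate M = f_1 P_1 + f_2 P_2 + f_3 P_3, with nonnegative fractions that sum to 1. Cover all compositions and vary the replicates you combine, reserving one replicate of each dye for validation.
4. Divide each finished matrix by its overall maximum, flatten it, and train the network to predict the three fractions.
5. Give the outflow measurements the same background subtraction, cropping, scaling and flattening before prediction.
6. Pipette several blends of known composition, including some with a scarce component, and compare the predictions with your recipes. Quote this error as your accuracy, because synthetic validation does not test the transfer to real samples.

Continue to make all standards in the running buffer, as a change of solvent can alter both brightness and lifetime.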